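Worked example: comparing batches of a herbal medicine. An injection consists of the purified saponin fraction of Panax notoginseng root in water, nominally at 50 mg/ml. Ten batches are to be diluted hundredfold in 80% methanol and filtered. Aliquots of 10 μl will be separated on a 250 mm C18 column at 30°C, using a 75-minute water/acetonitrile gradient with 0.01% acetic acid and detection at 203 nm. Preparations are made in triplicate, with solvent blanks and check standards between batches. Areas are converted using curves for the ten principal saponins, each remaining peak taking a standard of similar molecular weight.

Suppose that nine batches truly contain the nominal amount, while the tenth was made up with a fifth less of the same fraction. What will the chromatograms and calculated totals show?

Your dilution gives 0.5 mg/ml, or 5 µg of total saponin per injection, against 4 µg for the weak batch. Saponins absorb weakly at 203 nm, but that is enough to measure the main peaks without overloading the column or detector.

Injecting 80% methanol into a water-rich starting eluent could broaden early peaks. However, 10 µl is small for a conventional 250 mm column, and modest broadening preserves area.

The borrowed calibration curves are also approximate, because absorbance at 203 nm depends on double bonds as well as molecular weight. In this purified fraction, though, the ten directly calibrated saponins should account for most of the mass. As a rough illustration, a 30% error on a tenth of the material shifts the total by only 3%. Since all batches contain the same fraction, that bias also cancels in their ratio.

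You should see the same retention times and relative peak pattern in all ten chromatograms, with every saponin peak in the tenth at about 80% of its usual area. Calculated totals should be near 50 mg/ml for nine batches and 40 mg/ml for the tenth, clearly showing the 20% shortfall.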